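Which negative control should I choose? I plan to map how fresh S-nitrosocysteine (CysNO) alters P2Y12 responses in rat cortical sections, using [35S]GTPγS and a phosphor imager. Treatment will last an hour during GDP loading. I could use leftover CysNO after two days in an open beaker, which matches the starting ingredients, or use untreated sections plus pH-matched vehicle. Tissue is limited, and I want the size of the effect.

Best answer: Matching the starting ingredients doesn't mean that two preparations differ only in the property you care about. A control can have an activity that the test lacks, and subtracting it then takes away a background that was never there. In light-activated disinfection, uncoated plastic can pull bacteria from suspension, probably by adhesion, while coated plastic hardly does. Correcting for it makes the coating look weaker than it is.

Your beaker is the uncoated plastic. CysNO aged in light and air almost abolishes receptor-stimulated binding in rat sections, probably through breakdown products nobody has identified. Fresh CysNO is selective, lowering P2Y12 responses and raising muscarinic ones. Against the beaker, your inhibition would be concealed or even reversed.

Choose untreated plus vehicle, with basal binding for each. Spent donor can't be presumed inactive, so if you include it, test it separately at several receptors, including adenosine A1. Losing every response disqualifies it. Scarce sections are better spent on fresh S-nitrosoglutathione, which should reproduce the effect, and on 1 mM dithiothreitol during labelling, which should undo it.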